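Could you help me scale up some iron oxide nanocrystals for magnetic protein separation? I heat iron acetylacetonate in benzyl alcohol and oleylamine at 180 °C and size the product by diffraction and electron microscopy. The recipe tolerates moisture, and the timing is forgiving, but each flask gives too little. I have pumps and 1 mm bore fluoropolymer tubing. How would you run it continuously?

Your mixture alone is likely to plug the heated line, so give it a water carrier that can boil. Start with 2 mL/min of precursor and 1.5 mL/min of water, joined before the bath. Omit any back-pressure regulator, as steam is probably what pushes the droplets through and keeps the bore open. Cool the stream and fix its outlet in a vented container behind your hood shield. This approach is demonstrated only for ceria, so check that timed collections stay steady, and compare crystal phase and size with your flask product.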